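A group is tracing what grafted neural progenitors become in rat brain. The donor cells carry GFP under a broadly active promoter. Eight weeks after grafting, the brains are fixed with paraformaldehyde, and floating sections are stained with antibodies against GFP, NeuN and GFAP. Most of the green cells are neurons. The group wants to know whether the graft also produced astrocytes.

Staining roughly equals GFP content multiplied by the fraction accessible to antibody. If fixation lowers that fraction, GFP-rich neurons can remain above threshold while dimmer astrocytes disappear. Testing an apparent absence therefore requires improving access. Before blocking, heat sections in 0.1 M Tris (pH 8.0) containing 50 mM glycine for 15 minutes at 80°C. Compare the GFP-positive share of GFAP cells with identically imaged unheated neighbors. Adopt heating if that share rises while heated, ungrafted tissue stays blank. Support is limited and comes from mice, so this check matters in rats.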